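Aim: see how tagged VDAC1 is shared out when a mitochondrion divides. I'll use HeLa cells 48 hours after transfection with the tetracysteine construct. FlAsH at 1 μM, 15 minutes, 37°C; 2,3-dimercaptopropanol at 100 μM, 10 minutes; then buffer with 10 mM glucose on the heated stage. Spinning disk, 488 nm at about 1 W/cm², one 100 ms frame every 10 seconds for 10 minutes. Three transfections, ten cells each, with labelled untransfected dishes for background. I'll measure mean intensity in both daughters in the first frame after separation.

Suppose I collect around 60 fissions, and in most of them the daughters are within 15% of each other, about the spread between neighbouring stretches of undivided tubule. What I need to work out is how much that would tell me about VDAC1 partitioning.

This would show that tagged VDAC1 usually passes to both daughters at about equal density, with no sorting detectable beyond normal variation along a tubule. Mean intensity reflects density, so a larger daughter still inherits more in total.

Could exciting FlAsH generate enough reactive oxygen to depolarise the mitochondria and distort this? Sixty 100 ms frames total six seconds of light, roughly 6 J/cm² over ten minutes. That is a gentle dose, unlikely to disturb fission or redistribute the protein.

Sixty events across three transfections support even sharing as the usual outcome at separation, though differences below about 15%, or occasional asymmetric divisions, remain possible.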